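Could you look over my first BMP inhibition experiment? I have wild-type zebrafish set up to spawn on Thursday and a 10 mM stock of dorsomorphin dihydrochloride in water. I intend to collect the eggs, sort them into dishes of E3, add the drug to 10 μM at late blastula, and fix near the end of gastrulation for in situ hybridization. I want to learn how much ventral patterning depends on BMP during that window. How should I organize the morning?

Add one step before dosing: take the chorions off. This treatment moderately dorsalizes dechorionated embryos, but is reported to do much less to intact ones, so your current plan could make BMP look unimportant.

At about 3 hours post fertilization, put all embryos, including controls, in 0.5 mg/mL pronase. Stop when swirling collapses the first chorions, and wash three times in E3. Keep the embryos submerged afterwards, using a wide, fire-polished glass pipette and dishes thinly coated with 1% agarose.

At sphere to dome stage, move about 30 into 5 mL of E3 containing 5 μL of your stock. Controls receive 5 μL of water. Incubate in the dark at 28°C and fix at 85% epiboly. Let a few siblings develop to confirm elongation at early somite stages and tail defects the next day.

The evidence for the chorion effect is one laboratory's unquantified observation, and restricted drug access is only the likely explanation. You can check it by leaving part of the clutch intact, with and without drug.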